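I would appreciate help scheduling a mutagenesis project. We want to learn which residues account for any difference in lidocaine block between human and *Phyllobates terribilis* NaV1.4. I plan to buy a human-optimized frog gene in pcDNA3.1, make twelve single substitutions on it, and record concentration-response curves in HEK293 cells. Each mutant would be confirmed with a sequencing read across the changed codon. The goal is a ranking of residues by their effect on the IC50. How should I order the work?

Secure a stable parent plasmid before making any mutants. This frog gene recombines in *E. coli* in pcDNA3.1, even after commercial optimization for human cells. Every mutant needs another passage through bacteria, and a read across one codon would miss a rearrangement elsewhere. You could then blame a substitution for a dead channel when the plasmid was at fault. A gene recoded to differ maximally from the original DNA is stable and functional, so spend your synthesis money on that.

1. Sequence PCR products from frog cDNA directly, giving a reference that has never been through bacteria.
2. Change as many bases as possible while preserving every amino acid. There is no established algorithm or minimum divergence. As untested precautions, avoid repeats, promoter-like motifs, GC extremes and rare-codon runs, and diverge from any version known to have failed.
3. Confirm the translation and order with automatic optimization turned off.
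4. Grow about ten clones under usual conditions and in a strain for unstable DNA at 30 °C, beside a stable pcDNA3.1 control. Regrow at preparation scale, digest, and fully sequence those without unexpected bands. If the control rearranges too, fix the strain or handling. If only gentle growth works, use it throughout and verify every preparation.
5. Test the parent against mock-transfected cells. A workable mix is 3 µg DNA per 35-mm well, made up of 70% channel, 15% EGFP and 15% SV40 T antigen. Expect small currents, and confirm that you can resolve partial block. Whether recoding contributes to their size is unsettled.
6. Design the mutagenesis primers against the recoded sequence, and fully sequence each mutant's final preparation. Your human construct needs no recoding as long as it stays correct.
7. Fit the concentration-response curves and divide each mutant's IC50 by the parent's. Rank the residues using only preparations verified from end to end.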